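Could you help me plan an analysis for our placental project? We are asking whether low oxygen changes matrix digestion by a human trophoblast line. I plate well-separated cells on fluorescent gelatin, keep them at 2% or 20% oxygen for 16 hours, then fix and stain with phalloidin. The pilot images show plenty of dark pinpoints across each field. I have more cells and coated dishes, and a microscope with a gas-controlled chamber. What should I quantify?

Most people would start with total degraded area per cell, or measure only under the cells. The first blends contact digestion with digestion by released protease, and the second misses released protease altogether. The distant component can change much more, so keep the two apart.

1. Run at least three independent experiments with matched incubation times and sparse, matched densities. Check final cell numbers, since oxygen may affect growth. Include a coverslip incubated without cells to estimate false spots, because gaps between cells may be truly digested.
2. Threshold the actin and fill holes to make a mask. Field area minus mask area is the cell-free area.
3. Count spots blind and assign each to inside or outside the mask. If you automate, fix one threshold and size limit against manual counts, making sure small spots survive. Inside spots overlapping actin puncta are likely invadopodia.
4. Report 100 × cells with underlying spots ÷ all cells, underlying spots ÷ degrading cells, and outside spots ÷ cell-free area. Where spots merge, use degraded area in each compartment. If outside spots do not exceed the blank, the first two readouts suffice.
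5. Track cells at both oxygen levels every 10 minutes for 16 hours on the same gelatin, as speed differences on another coating may not carry over. If the group with more distant spots is no faster, extra travel is unlikely to explain them, though more active cells could still leave more footprints.
6. Before claiming secretion, run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Stain distant spots for a candidate protease, such as MT1-MMP, and CD63, and look for both in pelleted vesicles. Then deplete the protease and repeat all three readouts.

The evidence for this approach is narrow and trophoblasts may differ, so calculate the pooled value too and see whether separating changes your conclusion.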